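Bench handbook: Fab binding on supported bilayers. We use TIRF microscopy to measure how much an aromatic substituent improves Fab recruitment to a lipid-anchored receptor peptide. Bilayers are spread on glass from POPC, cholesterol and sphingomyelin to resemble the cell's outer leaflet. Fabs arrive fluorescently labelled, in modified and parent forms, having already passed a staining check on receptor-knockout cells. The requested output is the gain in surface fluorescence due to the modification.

1. Begin with bilayers lacking peptide. Aromatic conjugates can adsorb to exposed lipid, especially with cholesterol or phosphatidylethanolamine present, and TIRF counts this as recruitment. The knockout check can miss it, probably because cells have a carbohydrate coat.

2. Prepare a series containing 0–5 mol% DSPE-PEG2000, holding POPC:cholesterol:sphingomyelin at 2:2:1. The polymer supplies a substitute coat while the lipids stay realistic.

3. Apply the stickiest conjugate at its assay concentration, and adopt the least PEG that lowers its signal to the parent Fab's background. This is the decisive step. Expect roughly 3 mol%, but titrate every new mixture, since that figure comes from one Fab on vesicles.

4. Compare both Fabs on coated bilayers with no peptide, intact peptide and an alanine mutant of the key residues. Report a gain only if signal requires the intact epitope and agrees with the specificity on cells.

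5. Include PEGylated POPC with epitope as a positive control, because cholesterol-rich bilayers may hide a membrane-proximal site from the parent Fab.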